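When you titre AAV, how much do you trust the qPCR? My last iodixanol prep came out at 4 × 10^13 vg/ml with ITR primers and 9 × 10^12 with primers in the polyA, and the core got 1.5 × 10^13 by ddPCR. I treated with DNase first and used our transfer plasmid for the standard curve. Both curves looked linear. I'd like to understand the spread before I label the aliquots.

I trust AAV qPCR to about two- or threefold, and I'd label these 1.5 × 10^13 vg/ml, noting ddPCR and its target. Your polyA result is within ordinary disagreement of that, and ITR assays commonly read high. The likely contributors are:

1. The plasmid standard. ITRs in intact plasmid amplify less readily than those at free genome ends, inflating the titre, and supercoiling can add bias with either primer pair. A curve can be linear and still be shifted. Use linearised, fluorometrically quantified plasmid with the polyA primers, or cut immediately outside both ITRs for the ITR assay.
2. Copy accounting. Both the plasmid and a standard vector genome carry two ITRs, so counting them in only one creates a twofold error. Also check how you convert from double-stranded standard to single-stranded vector, since that factor of two could explain the polyA gap.
3. Partial genomes. Packaged fragments containing ITRs survive DNase but may lack the polyA. An internal target is a better basis for dosing.

To settle it, run cut and uncut standards with both primer pairs on one plate, looking for 90 to 110% efficiency. If the gap persists, check genome integrity by alkaline gel or two-target ddPCR. Include 0.001% Pluronic F-68 in dilutions to limit losses to plastic, and keep aliquots of this prep as a reference for future runs.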